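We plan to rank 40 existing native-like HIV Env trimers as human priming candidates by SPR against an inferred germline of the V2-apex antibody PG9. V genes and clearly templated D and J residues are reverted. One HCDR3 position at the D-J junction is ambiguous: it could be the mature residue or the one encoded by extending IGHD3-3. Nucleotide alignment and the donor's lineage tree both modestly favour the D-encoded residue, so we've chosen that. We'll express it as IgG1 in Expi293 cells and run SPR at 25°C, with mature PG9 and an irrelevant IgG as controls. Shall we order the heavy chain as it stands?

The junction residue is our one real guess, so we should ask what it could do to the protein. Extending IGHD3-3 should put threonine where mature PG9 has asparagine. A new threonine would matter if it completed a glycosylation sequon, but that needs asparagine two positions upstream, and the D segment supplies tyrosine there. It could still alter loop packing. That could change which trimers bind, so what should this construct represent? Our alignment and tree estimate one donor's recombination, whereas a priming immunogen must engage junctions made independently in many people. Trimming, nucleotide addition and the J segment could make their commonest residue neither threonine nor asparagine. We risk ranking trimers against a receptor that few recipients have.

We'll hold the order and search deep heavy-chain repertoires from several unexposed donors for long HCDR3s with our D motif and J ending, preserving their spacing and leaving this position as a wildcard. Counting each clonotype once per donor, we'll encode the most frequent amino acid, even if it weakens binding, after checking that it recurs across donors.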